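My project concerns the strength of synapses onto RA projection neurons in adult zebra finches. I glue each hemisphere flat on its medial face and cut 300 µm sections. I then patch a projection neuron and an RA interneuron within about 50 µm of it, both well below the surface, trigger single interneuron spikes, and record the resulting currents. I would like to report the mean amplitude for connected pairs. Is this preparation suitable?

Yes, carry on with flat mounting. It becomes a problem when you total the input arriving from HVC, whose long axons can exit a parasagittal section. That measurement calls for trying a roughly 26° incline, dorsal side down, and checking whether maximal evoked currents grow. Your presynaptic cell sits beside its target inside RA, so the response does not travel through that tract. Average the spike-aligned sweeps for each connected pair, including failures, and measure the peak from baseline. Summarize across pairs and birds, stating your holding potential and chloride concentrations.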